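A brief burst of β-catenin production after fertilization can switch on a sea urchin's skeleton-forming genes. Block production after that, and the genes appear not to need the protein, although blocking it before fertilization silences them.

In prostate cancer cells under androgen receptor blockade, receptor knockdown slows the gathering of RNA and protein into stress granules. Harsh stress erases the difference, probably by making the receptor's help unnecessary. In both cases, a diminished system still gives a full response.

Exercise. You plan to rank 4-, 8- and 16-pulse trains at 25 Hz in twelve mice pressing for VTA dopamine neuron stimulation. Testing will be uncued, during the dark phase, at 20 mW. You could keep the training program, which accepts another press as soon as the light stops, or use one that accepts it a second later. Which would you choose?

Solution. The training program demands little, so a reduced input may still saturate the output. A short train resembles the brief protein supply, and constant access resembles harsh stress. Unequal trains could then tie, probably at the animal's maximum pressing speed.

Choose the second program, since a 1 s lockout can spread these trains from floor to full responding. Because laboratories' results conflict, check it against 0 and 3 s. Three seconds can suppress mice whatever the train, although rats can work on 20 s intervals. Also pilot 5–10 presses per reward, which can separate frequencies in rats, checking that your mice keep responding and that durations separate too.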